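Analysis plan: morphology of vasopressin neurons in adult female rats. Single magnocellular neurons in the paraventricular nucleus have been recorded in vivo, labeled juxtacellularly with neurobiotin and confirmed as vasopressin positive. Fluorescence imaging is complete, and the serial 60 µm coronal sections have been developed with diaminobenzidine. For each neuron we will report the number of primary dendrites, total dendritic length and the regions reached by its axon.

Stopping at the first axon could inflate dendritic length and hide central projections, because these neurons can have several axon-like processes. We will therefore follow everything leaving the soma and proximal dendrites to its end before naming it. Long travel at constant diameter or extensive thin, beaded branching will support "axon-like," whereas beading alone will not. Independent axons, collaterals and ambiguous beaded processes will be counted separately, as minimums. Where label vanishes at a myelinated tract, we will search beyond it and mark continuations as inferred. Evidence for multiple origins is limited, so we will verify each through focus.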